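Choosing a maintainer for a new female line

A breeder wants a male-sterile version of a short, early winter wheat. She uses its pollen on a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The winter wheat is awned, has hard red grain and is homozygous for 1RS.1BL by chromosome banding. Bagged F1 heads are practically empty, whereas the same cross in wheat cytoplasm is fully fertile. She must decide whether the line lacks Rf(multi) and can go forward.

The line can go forward as a nonrestorer. An empty F1 head is ambiguous when the pollen parent contributes an intact 1BS arm. A working Rf(multi) on that arm may give almost no seed in the F1 and still restore normally after a backcross to the maintainer, so such parents need another generation before they are classified.

This parent, however, is homozygous for 1RS.1BL. Rye chromatin has replaced both copies of 1BS, taking the locus with them. There is no allele for a diagnostic backcross to uncover, and the sterility means just what it appears to mean.

Conversion therefore follows the ordinary course:

1. Pollinate the sterile F1 with the winter wheat.
2. Continue with the winter wheat as recurrent male until its type is recovered, usually over five or six generations.
3. Bag a few heads in each generation as the routine check on sterility, and discard plants that set selfed seed.

The original line, in its own wheat cytoplasm, then serves as maintainer of the new female.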